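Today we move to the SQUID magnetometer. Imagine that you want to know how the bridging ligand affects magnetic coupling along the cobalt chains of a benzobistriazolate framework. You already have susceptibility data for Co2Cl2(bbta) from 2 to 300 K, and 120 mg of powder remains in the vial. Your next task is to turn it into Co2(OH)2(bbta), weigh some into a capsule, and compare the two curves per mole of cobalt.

Remember that the magnetometer responds to everything in that capsule. If you follow the published preparation with potassium hydroxide, you may also load a good deal of cobalt hydroxide, which has its own magnetism and spoils your conversion from mass to moles. The likely reason is that concentrated hydroxide takes cobalt from the linker. Working under nitrogen would not stop that.

So we want very little hydroxide at any moment, with plenty in reserve. That is what a weak base offers. Multiply ammonia's base constant, 1.8 × 10⁻⁵, by a concentration of one molar and take the square root. You get about four millimolar, over two hundred times lower than in one molar KOH.

At the bench, begin by taking a diffraction pattern of your desolvated chloride. Cover the 120 mg with 120 mL of 1 M aqueous ammonia, and leave it at room temperature for 24 hours. Filter it and do that twice more, using new solution each time to carry the chloride away. Those three generous soaks are the heart of the method.

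Next comes water for three days, changed daily, and longer if it still tests basic. Filter, rinse with methanol, and you should have a yellow-orange powder. Heat it under vacuum at 160 °C for 12 hours, and keep it under nitrogen from then on.

Now ask two separate questions. Did the exchange finish? Chlorine analysis tells you, and an appreciable residue means another soak. Is the solid pure? With copper radiation, search for cobalt hydroxide near 19, 32.5 and 38 degrees two-theta. Fluorescence can bury small peaks, and amorphous material gives none, so also compare your elemental analysis with 23.25 percent carbon, 1.30 percent hydrogen and 27.11 percent nitrogen.

Please do run those checks. The case against KOH is thin, laboratories disagree, and nobody has shown these conditions to be the best.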